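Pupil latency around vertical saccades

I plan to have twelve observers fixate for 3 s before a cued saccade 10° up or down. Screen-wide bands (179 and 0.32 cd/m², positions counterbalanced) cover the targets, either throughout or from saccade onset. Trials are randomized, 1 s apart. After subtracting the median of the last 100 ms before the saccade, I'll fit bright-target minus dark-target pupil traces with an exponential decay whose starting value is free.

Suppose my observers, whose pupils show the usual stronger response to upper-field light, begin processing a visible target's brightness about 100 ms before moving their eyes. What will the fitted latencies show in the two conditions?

The signal begins as light on the retina during fixation. With continuously visible bands, a bright upper band will constrict the pupil more than a bright lower one, so an offset could be mistaken for an early response. However, the bright target is above on upward trials and below on downward trials, so counterbalancing gives opposite offsets that cancel in the pooled difference. Three seconds of fixation allows most of the constriction to settle, baseline subtraction removes the remaining level, and the free starting value absorbs any constant residue. Only a drift consistently tied to target brightness would shift the latency, and little should survive this design.

Baseline subtraction could also discard the preparatory signal itself. The pupil takes roughly 250 ms to respond, though, so processing that begins 100 ms before the saccade appears about 150 ms after it, safely beyond the baseline window.

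Eye rotation then changes the apparent pupil size, but equally for bright and dark targets in the same direction, so this drops out on subtraction.

The fitted latency should therefore be shorter with continuously visible bands, by up to about 100 ms. Rough values are 150 to 250 ms after saccade onset, against 250 to 350 ms when the bands appear with the saccade. A weak initial response could shrink the fitted gap somewhat, but the advance would reflect presaccadic processing.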